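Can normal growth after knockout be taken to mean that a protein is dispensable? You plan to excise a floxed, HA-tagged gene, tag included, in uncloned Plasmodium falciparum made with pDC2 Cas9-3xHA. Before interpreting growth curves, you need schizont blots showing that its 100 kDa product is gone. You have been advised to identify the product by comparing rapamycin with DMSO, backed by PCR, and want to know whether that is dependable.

Yes. With excision confirmed by PCR, this comparison distinguishes even a target running just above 95 kDa. Cas9 can remain expressed after selection and gives anti-HA bands at roughly 168 and 95 kDa. Those stay after rapamycin, whereas the target disappears. Mistaking the lower one for residual protein would lead you to explain away normal growth as a failed knockout.

Load the treated pair next to the parent and a line in which the same Cas9 is the sole source of HA. The parent alone cannot expose Cas9 bands. Confirm the Cas9 line's 168 kDa band on an uncropped image, then find the band that both controls lack and excision removes. Measure depletion from that band only. If it runs into the 95 kDa band, try running the gel further before turning to an antibody against the protein or a different tag.

If true target signal remains, hold off interpreting the growth curves. If it is gone and growth stays normal, conclude that the protein is dispensable under your culture conditions.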